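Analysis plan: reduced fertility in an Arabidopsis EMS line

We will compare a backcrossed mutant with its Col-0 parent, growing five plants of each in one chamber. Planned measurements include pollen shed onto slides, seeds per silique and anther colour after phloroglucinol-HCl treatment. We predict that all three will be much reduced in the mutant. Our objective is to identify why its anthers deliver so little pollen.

The cause will be assigned from anther opening and anther contents, examined directly. Colour cannot decide it, because cand1-3 anthers lose nearly all phloroglucinol staining yet open normally, and shed poorly through pollen abortion. Some secondary wall mutants do stay closed, so we will presume neither outcome.

**Primary observations.** Each plant will be one biological replicate, and both genotypes will be processed together. We will section anthers at stages 11, 12 and 13, stain with toluidine blue, and record the septum, stomium and pollen numbers. The septum should be open at 12 and the stomium at 13. Only stage 13 anthers will count towards the proportion open, as freshly opened flowers may still carry stage 12 anthers. Pollen will be assessed at all three stages to catch losses after 11. We will also apply Alexander stain to intact anthers and score grains as purple or as green and collapsed.

**Classification.** Relative to Col-0, we will interpret the outcomes as follows.

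| Stage 13 anthers | Grains | Diagnosis |
|---|---|---|
| Open | Green, collapsed | Abortion |
| Closed | Purple | Failed dehiscence |
| Closed | Green, collapsed | Both |

**Further fertility tests.** Surviving grains will be checked for three nuclei with DAPI and for germination in vitro, since survival does not guarantee function. We will put Col-0 pollen on both kinds of pistil, and take failure only on the mutant as an additional female defect. In reciprocal crosses between heterozygotes and Col-0, significantly fewer than half heterozygous progeny will indicate a gametophytic defect.

**Lignin.** Endothecium autofluorescence will be imaged in cleared anthers by confocal microscopy, with 405 nm excitation, 420–530 nm collection and identical settings throughout. Retained fluorescence with weak staining would make altered composition likely, although establishing amount or composition would require chemical analysis.

We will report weak staining as altered lignin content or composition, and take the cause of poor release from the table.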